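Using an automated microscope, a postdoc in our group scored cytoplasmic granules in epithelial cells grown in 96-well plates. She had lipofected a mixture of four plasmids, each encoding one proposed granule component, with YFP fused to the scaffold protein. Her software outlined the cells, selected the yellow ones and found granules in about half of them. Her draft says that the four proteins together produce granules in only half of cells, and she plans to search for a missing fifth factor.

Before searching, she should establish which cells express the four she already has. Selecting by one color has the same weakness under a microscope as in a cytometer. Premixed lipofection delivers thousands of copies, but only around a third of expressing cells may detectably express all four plasmids. Among yellow cells, that implies roughly 40–65% are complete, which alone could explain her result. Raising the DNA dose tends to add toxicity without improving this share.

She should give each plasmid a distinguishable reporter, or combine genes onto fewer plasmids if channels are short. Single-plasmid wells will let her correct bleed-through. Each channel's threshold should come from wells receiving everything except that plasmid. She can then score granules in live, individually outlined cells that pass every threshold, compare them with partial and negative cells, and report any-positive and all-positive fractions separately.

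The expected proportions rest on one cell line and reagent, and dim reporters can make complete cells look partial, so her own counts with bright reporters should decide. A fifth factor becomes worth considering if many all-positive cells still lack granules.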